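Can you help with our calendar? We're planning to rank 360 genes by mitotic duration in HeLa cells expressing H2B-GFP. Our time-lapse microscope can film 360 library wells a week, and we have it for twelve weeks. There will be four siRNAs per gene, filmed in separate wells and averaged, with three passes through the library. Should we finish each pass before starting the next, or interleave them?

The order matters less than why a pass takes four weeks. Your scarce instrument is being used to tell apart reagents whose identities vanish in the final score. Reagents aimed at one target each miss in their own consistent way. Combining them tempers that, possibly just as well in the tube as in the spreadsheet, but rerunning them doesn't.

An siRNA that delays mitosis through the wrong transcript will do so on all three passes. You could reach week twelve with convincing false hits and no time to challenge them.

A pool of four can rank genes at least as reproducibly as the same four averaged, probably because each off-target effect is diluted while the intended transcript is still hit by all. That would make a pass last one week. Results elsewhere go both ways, though, and I can't vouch for mitotic timing.

Use the first two weeks to film about 40 genes in duplicate as pools, as singles and with four independent siRNAs from another vendor. Correlate each format with that vendor's average, bootstrapping over genes. Unless singles win convincingly, film the whole library as pools, at 5 nM per siRNA, in week three, and repeat from a fresh transfection in week four. Average the within-plate z scores, and give the remaining eight weeks to new sequences, beginning with the strongest candidates.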